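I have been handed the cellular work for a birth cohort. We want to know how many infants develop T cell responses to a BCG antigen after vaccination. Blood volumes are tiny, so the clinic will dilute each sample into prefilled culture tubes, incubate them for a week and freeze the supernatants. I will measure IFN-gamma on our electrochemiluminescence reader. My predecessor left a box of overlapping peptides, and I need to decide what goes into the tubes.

I should fill the tubes with low-endotoxin recombinant protein, at a final 5 µg/mL. The peptides are convenient, but enzymes in blood would probably destroy them before they could keep T cells stimulated for a week. I might then label successfully primed infants as nonresponders. That box belongs with overnight assays or separated mononuclear cells.

Since the supporting work is slight and reports conflict, I will pilot both formats of a known antigen in sensitized and unexposed adults, harvesting overnight and on day seven. Losing only the late peptide response would support my choice.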